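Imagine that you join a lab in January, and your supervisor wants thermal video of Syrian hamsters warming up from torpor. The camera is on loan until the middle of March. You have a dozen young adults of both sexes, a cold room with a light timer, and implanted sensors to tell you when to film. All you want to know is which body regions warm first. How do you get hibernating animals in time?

Cold and short days alone take about three months, so your camera would be gone. Provided underfeeding won't distort your measurement, pilot this instead. Hold them at 5 °C with eight hours of light throughout. After three weeks, give animals weighing 115–135 grams ten grams of food, five the next day, then three daily. Expect almost all, of either sex, to start about ten days later. Check that in your stock, beside weight-matched, fully fed companions. Decide beforehand when to warm and refeed, because failed arousal kills, and adopt the schedule if early entry leads to repeated rewarming.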